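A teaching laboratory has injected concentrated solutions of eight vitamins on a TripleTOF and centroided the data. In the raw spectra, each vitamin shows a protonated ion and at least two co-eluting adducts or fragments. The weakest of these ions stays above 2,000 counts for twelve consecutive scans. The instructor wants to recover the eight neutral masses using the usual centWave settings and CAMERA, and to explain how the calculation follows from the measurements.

A molecule of mass M gives singly charged ions at M + a, where a is 1.0073 for a proton and 22.9892 for a sodium ion. One observed value leaves both M and a unknown. Two co-eluting values separated by 21.9819 suggest that pair of adducts, and subtracting 1.0073 from the lower gives M.

It follows that inference depends on the second strongest ion surviving peak picking. The default centWave prefilter keeps a trace only if at least three scans reach 100. Trouble arises when the main ion meets this condition and its companions do not, which is common for weaker compounds in centroided TripleTOF data. Such data call for disabling the filter.

Here the weakest relevant ion holds twenty times the required intensity for four times the required number of scans. Every needed trace therefore passes, and removing the filter would only add processing time and unrelated features.

The instructor should retain `prefilter = c(3, 100)`, group with `groupFWHM`, annotate with `findAdducts`, and compare the results with the vitamins' known monoisotopic masses.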